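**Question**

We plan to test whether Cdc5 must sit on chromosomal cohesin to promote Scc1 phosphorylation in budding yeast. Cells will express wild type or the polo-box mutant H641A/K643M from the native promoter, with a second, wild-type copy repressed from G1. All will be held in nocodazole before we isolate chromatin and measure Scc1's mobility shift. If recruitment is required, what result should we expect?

**Model answer**

Differences in cell-cycle stage are the obvious worry, but all cultures are collected at the same arrest.

The weaker assumption is that a small modification removes the activity under test. If it merely reduces it, the downstream response can persist and seem independent. In the retina, for example, standard transmitter blockers can leave a light response, probably because some receptors escape, and it is easily ascribed to a different light sensor.

Here the mutation is the incomplete blockade, and phosphorylation is the response. H641A/K643M removes only the phosphate pincer, leaving approximately 50–70% of Cdc5's ChIP signal at cohesin. Much of the shift could therefore survive even if recruitment is essential, although its size can't be predicted from occupancy.

A proper test needs a disrupted peptide-binding cleft. Use W517F/V518A/L530A, which almost eliminates recruitment, with the same repression scheme. Confirm normal protein abundance and near-background ChIP signal at several arm sites. It is in this strain that a recruitment-dependent shift should largely disappear.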